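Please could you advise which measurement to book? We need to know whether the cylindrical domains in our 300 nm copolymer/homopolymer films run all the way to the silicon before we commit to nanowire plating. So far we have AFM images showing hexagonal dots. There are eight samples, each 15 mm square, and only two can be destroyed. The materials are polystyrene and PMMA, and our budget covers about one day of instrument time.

Book cross-sectional field-emission SEM, and pair it with a short plating trial. AFM shows only the surface, and in a 300 nm blend film, hexagonal dots can sit above cylinders that bend, branch or stop short, or even above spheres. SEM shows the shape, while plating tests whether the pores are electrically open.

I would use the two expendable samples as follows.

1. Choose your most representative sample and your most doubtful one. Before the booking, cleave each into four pieces.
2. Remove the PMMA from three pieces of each using your intended process. Typical conditions are about 25 J/cm² of 254 nm UV under vacuum or nitrogen, 20 to 30 minutes in acetic acid, and a water rinse. Keep the fourth in reserve.
3. Cleave one opened piece afresh, coat it with 1 to 2 nm of iridium or platinum, and image at 2 to 5 kV. Inspect at least five locations, concentrating on the bottom 20 nm.
4. Briefly plate the other two, one after a short oxygen plasma etch to clear any underlayer. Plating directly on silicon also needs a conductive wafer and removal of the native oxide, so include a bare control.
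5. Strip the polymer and image the deposits. Dense, even metal at the AFM spacing is your signal to proceed. Growth only after plasma indicates a thin bottom barrier, while patchy growth on both suggests interrupted cylinders, provided the control plates evenly.

Allow about half the day for cross sections and half for the plated pieces. A pore leaving the cleavage plane can look like a dead end, so trust the plating if they disagree.

If the eight samples differ in formulation, GISAXS above and below the film's critical angle is the best way to compare buried orientation without cutting them. Keep exposures short to protect the PMMA. It cannot establish that pores are open at the silicon, so you would still need the plating trial.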